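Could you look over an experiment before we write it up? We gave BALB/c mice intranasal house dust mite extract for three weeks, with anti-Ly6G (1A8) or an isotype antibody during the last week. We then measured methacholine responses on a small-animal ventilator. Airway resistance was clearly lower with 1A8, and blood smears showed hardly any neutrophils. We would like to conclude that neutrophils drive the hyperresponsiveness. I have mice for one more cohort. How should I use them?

A fall in resistance after antibody treatment reflects every cell type the treatment removed. Dust mite fills the lung with eosinophils, and in type 2 inflammation many of them can carry Ly6G and disappear with the neutrophils. Your smears cannot tell you whether that happened, so spend the cohort on finding out.

1. Stain lung cells from mite-exposed mice that never received 1A8. Read Ly6G on eosinophils against a fluorescence-minus-one control, since it may be dim. Its frequency is not well established across models, and naive lungs may mislead you.

2. Build your gates without Ly6G. Injected antibody masks it, and requiring eosinophils to be Ly6G-negative excludes those at risk. Take eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. Find neutrophils among the remaining CD11b-positive cells by intermediate Ly6C, and confirm both on cytospins.

3. Obtain absolute eosinophil, neutrophil and CD4 T cell numbers. For each, percent loss is 100 × (1 − treated count / isotype count). The eosinophil result matters most to your claim.

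4. If eosinophils fall, you need an eosinophil-directed comparison. With only one cohort left, include anti-CCR3 and its own isotype now. Confirm that it spares neutrophils and removes eosinophils at least as completely as 1A8.

Then compare the resistance curves. A neutrophil contribution is supported if 1A8 preserves eosinophils, or if anti-CCR3 leaves resistance unchanged. If both antibodies lower resistance, eosinophil loss could account for both effects, and you would need to test 1A8 in mice already lacking eosinophils. If neither works in the repeat, neither population appears necessary at that depth of depletion, so turn to CD4 T cells and IL-13.

Counts will not distinguish direct eosinophil depletion from reduced recruitment after neutrophil loss. For now, write that anti-Ly6G reduced hyperresponsiveness, implicating Ly6G-expressing cells that may include both populations.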